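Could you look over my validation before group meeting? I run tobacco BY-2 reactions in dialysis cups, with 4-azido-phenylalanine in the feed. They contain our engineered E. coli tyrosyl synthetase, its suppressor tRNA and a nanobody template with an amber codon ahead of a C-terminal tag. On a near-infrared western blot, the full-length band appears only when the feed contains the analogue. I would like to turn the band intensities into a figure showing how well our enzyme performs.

The customary figure puts lanes with and without analogue side by side, but it cannot show whose enzyme made the band possible. BY-2 enzymes appear to load your analogue onto this tRNA themselves, so a dead synthetase could give the same blot. Here is what I would do.

1. Most importantly, add cups with analogue and tRNA but with storage buffer replacing the synthetase. Run them in replicate beside complete cups, analogue-free cups, a no-template blank and the tagged nanobody without its amber codon. Try 5 mM analogue, 25–75 nM PCR-generated tRNA template and 1–5 µM enzyme initially.

2. Use a purified stock of your synthetase. Spiking in lysate that is still producing it can all but eliminate your product, probably through competition for the expression machinery.

3. Quantify full-length bands within the imager's linear range and subtract the blank lane. With C for complete, H for no synthetase and R for amber-free nanobody, plot C/R as total suppression and H/R as host-only suppression. Label (C − H)/R as the gain on adding enzyme. Avoid calling it a rate or your enzyme's share of the product, because the routes use common tRNA and ribosomes.

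4. Claim activity only if C beats H across repeats. If the bands match, your enzyme could be inactive or merely obscured. Should both rival R, decrease the analogue or tRNA and run an enzyme series that includes none.

5. If your variant accepts O-propargyl-tyrosine, test that too, with its own no-enzyme and no-analogue cups.

6. Click on a dye or obtain a mass spectrum to check the nanobody. A positive result still won't tell you which synthetase acted.

Host charging has only modest support, all from fluorescence, so let your own H lane decide, and rerun it for any new lysate, tRNA or analogue. If it is empty, your present comparison stands. If it is strong, the nanobody may still be usable, provided the azide is only where you intended.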